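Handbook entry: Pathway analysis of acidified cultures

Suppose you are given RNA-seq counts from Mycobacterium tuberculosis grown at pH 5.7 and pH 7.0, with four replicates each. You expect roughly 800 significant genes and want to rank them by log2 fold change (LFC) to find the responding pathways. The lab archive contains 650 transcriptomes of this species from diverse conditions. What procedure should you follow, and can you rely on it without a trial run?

Fold change ranking in this species favors habitually variable pathways, because genes with greater variability across conditions, or transcriptional plasticity (TP), show larger changes.

1. Make archive samples comparable. Remove never-expressed genes and those below 150 bp, normalize by trimmed mean of M-values, and compute RPKM.
2. Remove sparse data, which distort variability. Discard genes undetected in over 1% of samples or in the lowest 1% for Shannon diversity of RPKM, and samples with over 5% of genes undetected.
3. Account for expression level. Fit standard deviation against mean for log2(RPKM + 1) by LOESS (span 0.7, degree 1). Each gene's residual plus the average fitted value is its TP.
4. Test whether adjustment applies. Among genes with adjusted P < 0.05, calculate Spearman's correlation between TP and |LFC|. Keep only the ordinary ranking if it isn't positive or genes are too few for stable fitting.
5. Remove the trend. Fit log10|LFC| against log10(TP) within each direction of change (LOESS, span 0.5, degree 1). Score genes as sign(LFC) × (10^e + 10^m), with e the residual and m that direction's mean fitted value. Record this, because 10^(e+m) changes enrichment weights.
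6. Verify the computation by confirming a near-zero correlation. If a trend survives, try altering the span first.
7. Expose the ranking's influence. Run preranked enrichment on both scores and LFC for the same genes, calling pathways gained, lost or consistent at adjusted P < 0.1.

You can rely on the tilt being real, on these settings being workable, and on a diverse archive this large being sufficient. Adjustment shifts hits toward tightly constrained pathways. On average, expect about a quarter of all hits only with it and nearly a fifth only without it.

You cannot assume greater accuracy, which is unestablished. Go ahead without a separate trial, but always perform steps 4 and 6, report both rankings, confirm gains independently, and leave losses open.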